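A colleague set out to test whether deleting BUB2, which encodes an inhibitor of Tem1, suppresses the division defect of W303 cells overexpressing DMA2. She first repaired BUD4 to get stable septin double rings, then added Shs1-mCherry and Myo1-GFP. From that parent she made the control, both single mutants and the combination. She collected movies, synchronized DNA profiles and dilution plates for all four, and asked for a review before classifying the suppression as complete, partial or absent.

Using one repaired parent for everything is the usual way to keep assays comparable, but it can understate suppression. With full-length Bud4, hyperactive Tem1 can clear septins and permit constriction yet leave DMA2-overexpressing cells undivided, although it restores division with W303's own truncation. Whether losing Bub2 behaves likewise needs testing, since some suppressors work with the repaired gene.

She should build the same four tagged genotypes with the native frameshift. A BUD4 deletion will not serve, because it permits septin clearance on its own.

All eight then need spot assays and DNA profiles side by side, with galactose added 30 minutes before G1 release and sampling continued into cycle two. She should also film at least the new defect and suppressed strains, scoring collars as split, cleared or persistent and noting constriction independently.

After verifying the unsuppressed defect with each allele, she should replace her single classification with separate statements on clearance, constriction, division and growth for each. Constriction without a returning 1C peak would point to trouble in septation or separation, even if colonies form.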